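Warm a solute binding protein with its ligand, and it usually unfolds at a higher temperature than it does alone. Sometimes, though, even a large excess makes no difference until the protein has been dialysed repeatedly. It probably emerged from purification still holding ligand from its host. More generally, a sample labelled "unbound" may have filled its own site before the experiment began.

The following case turns on that possibility.

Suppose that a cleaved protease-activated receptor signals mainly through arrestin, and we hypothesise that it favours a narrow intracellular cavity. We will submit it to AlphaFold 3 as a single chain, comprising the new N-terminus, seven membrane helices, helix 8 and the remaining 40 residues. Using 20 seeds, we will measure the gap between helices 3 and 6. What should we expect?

The site is assumed to be empty merely because no occupant was added. Whenever the material brings an occupant along, its baseline drifts toward the bound state.

The last 40 residues are the equivalent of the host's ligand. AlphaFold 3 can place such a disordered tail inside the effector cavity, even while assigning it low confidence. We should expect that some models may contain it, and that these will probably be wider, although neither the frequency nor the displacement is established. A sound hypothesis could be rejected as a result.

Dialysis cleans a protein after it is made, whereas this occupant must be removed beforehand, because predicted helices stay put when other coordinates are deleted. Resubmit the sequence ending just after helix 8, with 20 seeds and five models per seed. Compare the two distributions against experimental active and inactive structures. Truncation does not guarantee narrowing, but use the truncated ensemble to decide whether the hypothesis merits an experiment.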